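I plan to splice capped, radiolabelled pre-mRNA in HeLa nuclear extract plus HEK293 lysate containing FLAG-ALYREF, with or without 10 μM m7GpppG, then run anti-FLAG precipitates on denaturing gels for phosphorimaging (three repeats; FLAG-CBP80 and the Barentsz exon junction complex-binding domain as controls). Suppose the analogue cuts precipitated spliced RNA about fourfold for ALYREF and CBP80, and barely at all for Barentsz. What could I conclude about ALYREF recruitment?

Let's start with what else the analogue does. The cap-binding complex helps remove the first intron, so m7GpppG can inhibit splicing, and we could precipitate less spliced RNA simply because less was made. We would need roughly a fourfold loss of product to explain the result. But Barentsz draws on the same spliced pool, and its recovery barely moves. Unless its beads were saturated, which is unlikely with trace labelled RNA, the product is still there and carries junction complexes. That also argues against serious degradation of the exposed RNA, or interference with anti-FLAG capture.

Next, the analogue binds other cap-recognising proteins, including eIF4E from the lysate, and the scavenger enzyme DcpS can hydrolyse it. Have we actually hit our target? The fourfold drop for CBP80 says enough analogue survived to compete for the nuclear cap-binding complex. To blame eIF4E, we would need it to do most of the ALYREF recruiting, which fits poorly with ALYREF's known association with the nuclear complex and their matching losses here.

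So we can conclude that efficient ALYREF association with spliced RNA in these extracts depends on cap recognition, most likely through CBP80 and CBP20, and that the junction complex alone cannot sustain normal binding. We should show spliced inputs alongside the precipitates. We haven't established direct contact with CBP80, or that the junction complex is dispensable. Nor does the remaining quarter demonstrate a cap-independent route, since CBP80 retains just as much.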